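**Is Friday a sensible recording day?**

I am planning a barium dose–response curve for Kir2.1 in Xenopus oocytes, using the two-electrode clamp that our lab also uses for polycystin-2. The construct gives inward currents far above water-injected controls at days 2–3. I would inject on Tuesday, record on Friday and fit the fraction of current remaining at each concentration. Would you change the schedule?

**Best answer**

I would keep it. A short incubation causes trouble when the channel has yet to produce current that you can distinguish from background.

Your colleagues face that with wild-type polycystin-2, which appears inactive in oocytes at days 3–5. Their default should be 90 ng of mRNA and recording on day 7, alongside water and dominant-negative controls. Substituting a faster gain-of-function mutant can mislead them, since engineered polycystin-1 boosts wild-type inward current but cuts that of the mutant, which is used at a lower dose.

Your Kir2.1 current is already well clear of the water controls by days 2–3, so an early recording hides nothing. Another four days would only give you older cells to maintain.

Include water-injected oocytes from the same batch, establish a stable baseline, and let block settle at each barium concentration. Compare currents at one voltage, because barium block is voltage dependent, and finish with a washout. Inject on Tuesday and collect your curve on Friday.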